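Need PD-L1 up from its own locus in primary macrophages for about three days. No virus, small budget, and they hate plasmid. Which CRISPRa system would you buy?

I'd buy ready-made dCas9-VPR mRNA and two or three chemically modified synthetic sgRNAs against CD274. VPR needs only one mRNA and standard guides, so it's usually cheaper and simpler than SAM, with its two mRNAs and long MS2 guides. Horizon's Dharmacon range is one place to start. Ask about modified uridine and dsRNA removal before ordering, because macrophages react strongly to foreign RNA.

Pool guides targeting roughly 50 to 300 bp upstream of the transcription start site. Deliver with MessengerMAX, trying 100, 250 and 500 ng total RNA per well of a 24-well plate at about 2:1 mRNA to guide by mass. Measure surface PD-L1 daily through day four, with Fc block and a viability dye. One dose may cover your window, but allow for another at 48 hours. If lipofection is poor with GFP mRNA, try electroporation.

Always compare against the same mRNA with a non-targeting guide, since RNA sensing itself raises PD-L1 and can look like success.

I'd choose SAM only if you can borrow the mRNAs or VPR proves too weak. If you just need endogenous PD-L1 and can tolerate broader activation, interferon gamma at about 20 ng/mL is much cheaper.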